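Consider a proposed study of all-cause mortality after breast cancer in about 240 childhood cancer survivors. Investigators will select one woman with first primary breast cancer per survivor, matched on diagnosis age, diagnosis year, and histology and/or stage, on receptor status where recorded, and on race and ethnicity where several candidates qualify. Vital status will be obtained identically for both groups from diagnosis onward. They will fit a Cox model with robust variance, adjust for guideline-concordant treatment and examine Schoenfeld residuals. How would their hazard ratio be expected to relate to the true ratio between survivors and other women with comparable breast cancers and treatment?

The comparison involves two sources of death. As a rough illustration, suppose breast cancer and background causes kill 2% of controls per year, while late effects of childhood treatment add another 2% in survivors. The hazard ratio is then about 2, and ten years yields around 45 control deaths and 80 survivor deaths. That is ample for a small Cox model, with a 95% interval of roughly 1.4 to 2.9. Neither group comes close to being exhausted, and identical tracing removes an obvious source of bias.

One concern is that the two hazards run on different clocks. Breast cancer deaths are often concentrated in the earlier years, whereas cardiac disease and further cancers increase with age. The ratio could therefore rise from perhaps 1.5 early to 3 later. A single coefficient would still be a meaningful average over the observed follow-up. Schoenfeld residuals can reveal a strong trend, although about 125 deaths may not expose a mild one.

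Another concern is that close matches may run out for very young patients, leaving some pairs unmatched on stage or receptor status. Survivors under surveillance may have earlier tumours, which would lower the ratio, and guideline-concordant treatment need not mean identical treatment. However, even a net imbalance placing an extra 10% of one group in a category with double the hazard shifts the ratio by only about 10%. Matching on several related features should keep the distortion around that size or smaller, well within the sampling uncertainty.

The estimate should therefore approximate the true ratio, with no large systematic error expected in either direction, and will probably lie well above 1. Robust variance clustered on pairs handles the matching appropriately. The result should be reported as an average all-cause hazard ratio over the study's follow-up, with period-specific estimates if the residuals show a trend.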